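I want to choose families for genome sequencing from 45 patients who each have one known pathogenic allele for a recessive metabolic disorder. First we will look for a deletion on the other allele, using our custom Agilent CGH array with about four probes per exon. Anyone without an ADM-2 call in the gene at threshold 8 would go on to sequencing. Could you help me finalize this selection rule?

An ADM-2 score grows roughly with absolute mean log2 ratio times the square root of probe count, divided by noise. A real single-exon deletion can thus fail at 8 while a broad, shallow artifact passes, misdirecting either family.

Expect 8 to lose around half the true calls found at 6, mostly short ones. That proportion rests on one design and includes unvalidated database matches. The scoring effect is understood, whereas poor hybridizations and unreliable duplicated regions are only possible contributors. You need not settle their role before acting.

Call at 6 without Fuzzy Zero. Keep deletions of two or more probes with a mean below −0.3 and at least a third of their probes below −0.8, requiring two for three-probe calls. This filter can discard a real deletion, so inspect every profile with a second trained reader, covering each exon of the relevant gene whether called or not. Test candidates by qPCR, and send families for sequencing when this process leaves them without a confirmed second allele.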